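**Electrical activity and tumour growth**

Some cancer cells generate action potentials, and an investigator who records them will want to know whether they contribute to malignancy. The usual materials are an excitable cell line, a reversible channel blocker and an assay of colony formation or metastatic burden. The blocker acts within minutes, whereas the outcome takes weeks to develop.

Inhibition must span the period in which growth occurs. Treating cells and then washing them is convenient, but it can reverse the answer. The probable reason is homeostatic plasticity: cells offset prolonged silencing and overshoot when it ends.

A sound culture design therefore compares vehicle, continuous blocker and blocker followed by washout, with non-excitable cells as controls. Where firing drives growth, expect fewer colonies under continuous block and possibly more after washout. Phospho-CREB, sampled before, during and repeatedly after exposure, indicates whether activity overshoots. Rebound firing remains an inference and its duration is unknown, so no waiting period can be presumed safe.

In animals, where tetrodotoxin is too toxic for systemic silencing, tumour cells can carry the chloride channel PSAM4-GlyR, activated by repeated doses of uPSEM817. Cells with and without the channel each receive ligand or vehicle. Both suppression of firing and the response to dosing gaps must be checked. Firing is judged to promote growth when verified, maintained inhibition reduces growth without affecting the controls.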